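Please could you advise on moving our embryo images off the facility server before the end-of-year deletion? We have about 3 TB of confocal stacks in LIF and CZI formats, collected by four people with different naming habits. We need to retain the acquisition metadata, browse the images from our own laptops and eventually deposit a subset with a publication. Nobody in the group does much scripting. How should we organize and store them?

Ask IT for about 5 TB of backed-up institutional storage and copy everything unchanged, since LIF and CZI files already contain the acquisition metadata. If your institution hosts OMERO, use it for easier browsing and tagging.

- Transfer now with FreeFileSync, verify by comparing file contents, and keep a second copy elsewhere.
- Keep the originals read-only, in folders by person and date. Standardize future names only, since renaming can break multipart datasets.
- Have each person fill in a shared spreadsheet with path, date, genotype, stage, stain per channel and, for LIFs, series name.
- Browse with Fiji's Bio-Formats importer, ticking "Use virtual stack" to spare laptop memory.

For publication, the BioImage Archive accepts original files free of charge, and your spreadsheet will supply most of the annotation.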